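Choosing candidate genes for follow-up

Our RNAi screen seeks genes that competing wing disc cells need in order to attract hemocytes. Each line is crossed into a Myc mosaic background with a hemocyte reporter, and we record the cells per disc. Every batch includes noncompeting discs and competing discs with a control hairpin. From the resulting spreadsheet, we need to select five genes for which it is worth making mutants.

1. **Check how each batch was washed before ranking genes.** Without washes, randomly adhering cells can dominate the ranking. After vigorous washes, every line can resemble a suppressor.

2. **Calibrate with the two control groups.** Count fixed discs after zero to five washes, each lasting 10 minutes in PBS with 0.1% Tween-20 on a gentle rotator. Success varies among labs, so confirm that the groups separate here.

3. **Standardize where noncompeting discs reliably keep few cells and competing discs keep more.** Three or four washes is the likely range. Do not correct for the groups' different losses, because this contrast is the phenotype being screened.

4. **Repeat batches whose controls fail.** Scattered, high baseline counts suggest leftover loose cells, and bare competing controls suggest stripping. Neither supports a gene call.

5. **Shortlist lines that reproducibly approach the noncompeting baseline in fresh, identically washed samples.** Confirm that their clones are still present. Describe hits as reducing wash-resistant hemocytes and state the wash conditions, since a gene could affect either arrival or grip.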